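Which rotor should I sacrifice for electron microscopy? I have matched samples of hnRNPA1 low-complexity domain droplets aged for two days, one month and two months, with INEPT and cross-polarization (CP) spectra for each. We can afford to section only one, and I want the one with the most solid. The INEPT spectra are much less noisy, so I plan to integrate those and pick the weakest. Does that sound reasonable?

Choose by CP intensity per amount of protein, because the weakest INEPT could belong to your youngest sample. Over weeks, INEPT can grow and sharpen despite accumulated solid, probably because the protein that stays liquid tumbles faster and loses less signal during transfer. Plot the signals separately against age. Solid can form within hours, and INEPT may still climb once CP is flat, in which case either older rotor would serve. Not every lab sees this, so check your own integrals and linewidths before cutting anything.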